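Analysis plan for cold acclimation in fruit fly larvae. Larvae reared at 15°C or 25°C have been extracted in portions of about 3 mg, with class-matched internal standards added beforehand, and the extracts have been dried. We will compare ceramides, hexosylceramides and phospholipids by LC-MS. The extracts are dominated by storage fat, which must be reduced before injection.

Each extract will be partitioned once between 2 mL of hexane and 1 mL of methanol containing an accurately measured 2% water, and the lower layer will be analyzed. This removes most triglycerides and cholesteryl esters while retaining phospholipids and hexosylceramides. We will avoid the customary 95% methanol because ceramides, short and long alike, are very sensitive to water. Relative to anhydrous methanol, we expect to lose about a quarter of their signal at 2% water and over half at 5%. These estimates come from mouse tissue, so we will check them on pooled larval extract.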